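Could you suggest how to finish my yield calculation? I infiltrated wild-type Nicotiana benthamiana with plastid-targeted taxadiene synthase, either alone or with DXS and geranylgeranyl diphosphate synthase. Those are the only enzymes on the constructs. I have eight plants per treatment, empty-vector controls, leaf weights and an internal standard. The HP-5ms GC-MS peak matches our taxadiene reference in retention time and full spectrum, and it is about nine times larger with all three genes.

You can quantify this in the usual way. False gains arise in this plant when HMG-CoA reductase, especially its truncated form, raises a nearly coeluting native compound sharing m/z 272, 257, 122 and 107. That calls for a reductase-only control and a check of 218, 203, 175 and 147. Your constructs contain no such reductase, and your spectrum matches taxadiene.

Integrate m/z 272, confirm with 122, and normalize to the internal standard and leaf weight. Report the ratio of treatment means with a confidence interval. A gain of that size is plausible for these enzymes.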